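Dear student,

Antibody capture of an acetyl mark on new histones is meant to show yeast repackaging its DNA after repair. The signal can stay flat while histones arrive, probably because enzymes strip off the mark before it accumulates.

Flatness also deceives people following labelled bacterial walls inside host cells. Leftover probe keeps entering the wall as older label leaves, so a rapidly rebuilt structure appears permanent. Neither trace separates gain from loss. Now to your plan.

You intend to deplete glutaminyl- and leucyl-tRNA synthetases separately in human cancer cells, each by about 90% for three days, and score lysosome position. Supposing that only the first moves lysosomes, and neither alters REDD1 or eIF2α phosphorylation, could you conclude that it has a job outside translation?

You would likewise be reading steady amounts as evidence about flow, although very different flows can sustain the same amount. Your bands correspond to those flat traces in logic, but why they mislead is unknown. They can look normal both when synthesis is intact and when it has fallen about 70%. Your equally deep knockdowns might therefore differ simply in translation, and the new job would be imaginary.

Please measure synthesis for both targets on day three, using two hours of [³⁵S]methionine/cysteine. Count acid-precipitable label per cell against non-targeting and cycloheximide background controls. If it falls, bracket the deficit with cycloheximide for three days, renewing drug and medium daily. Should lysosomes move then too, reduced translation could explain your result.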